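Have you ever trusted a tube to stay as you left it? Cattle blood refrigerated for a working day yields fewer living neutrophils, because these white cells begin programmed death within hours, even when chilled. An evening count makes a healthy animal look poorly. Any sample that keeps reacting reports partly on its wait.

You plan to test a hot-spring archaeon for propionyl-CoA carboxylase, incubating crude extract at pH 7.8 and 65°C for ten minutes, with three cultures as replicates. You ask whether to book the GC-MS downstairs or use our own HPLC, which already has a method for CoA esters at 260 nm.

Your product, like those cells, must survive until counted, and whatever decays goes uncredited. Its wait is the incubation itself, so hurrying afterwards won't help. You could call an active enzyme absent.

In hot crude extract, methylmalonyl-CoA can hydrolyze faster than it accumulates, without any downstream metabolism, leaving an acid invisible at 260 nm. For your archaeon that is only a suspicion, so spike authentic thioester into extract at 65°C and follow it. Unless it persists, take the GC-MS and look first for [¹³C]methylmalonate. Supply 40 mM [¹³C]bicarbonate, stop samples at 0, 5 and 10 minutes, then dry and silylate them. After correcting for natural isotopes, look for label that rises with time and requires both ATP and propionyl-CoA.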